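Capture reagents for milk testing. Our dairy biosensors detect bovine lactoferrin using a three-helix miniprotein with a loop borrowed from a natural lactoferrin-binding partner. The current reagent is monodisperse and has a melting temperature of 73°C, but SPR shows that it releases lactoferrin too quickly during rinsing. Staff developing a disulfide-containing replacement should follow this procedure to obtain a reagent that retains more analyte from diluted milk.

1. Find out what the loop can reasonably deliver. Make the natural partner with its ungrafted contacts mutated, and take that protein's KD as your goal. Crosslinking cannot replace absent contacts, so expect less benefit if the reagent is already there.

2. Collect candidate sites along the full length of all three helices. Require an interhelical Cβ distance of roughly 3.5–4.5 Å and χ3 close to ±90°. Skip residues that touch lactoferrin or support the loop's shape, since replacing them may cancel any benefit.

3. Reserve one construct for a bond between the two loop-bearing helices at their ends farthest from the loop. This choice matters most. It is tempting to dismiss that region in so stable a reagent, but folded helices can still spread or slide. Observed KD is approximately the KD of the correct conformation divided by the fraction adopting it. By raising that fraction, a purely scaffold bond may tighten binding by over an order of magnitude, more than bonds at the loop achieve.

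4. Also make a junction bond and a bond from the loop to the third helix. The case for remote bonds rests on few observations and an unconfirmed mechanism, so they need competitors.

5. Run each construct and the current reagent over immobilized lactoferrin. Include anything made just to extend sensor life, because its affinity may have moved too. Begin with 5 nM to 50 µM, then use a separate doubling series around each rough KD. Lengthen the buffer wash for tight binders so that their decay is measurable.

6. Confirm monomers by nonreducing SDS-PAGE. A covalent dimer can cling to the chip with two loops and give a misleadingly slow release.

7. Adopt the construct with the best affinity and slowest release, even if another melts higher, since retention is what the sensor needs. Compare it with your goal, and seek a structure of the complex if resources permit.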